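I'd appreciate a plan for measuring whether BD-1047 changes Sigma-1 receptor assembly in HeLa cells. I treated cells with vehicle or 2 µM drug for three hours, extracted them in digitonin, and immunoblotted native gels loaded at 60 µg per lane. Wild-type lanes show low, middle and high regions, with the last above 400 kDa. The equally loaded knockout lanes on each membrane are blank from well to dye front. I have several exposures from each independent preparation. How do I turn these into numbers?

The standard approach is to express each region as a share of the lane's total signal, and its weakness is that it assumes every region is receptor. That can fail with heavily loaded RIPA lysate, where a strong top band may persist in knockout cells and dilute drug effects. Your matched knockout lanes are blank, so all three regions depend on the receptor. Go ahead and count them all.

1. Choose an exposure in which no region is saturated. Clipping a strong band would understate its share.

2. Inspect a total-protein stain, if you have one, for bubbles or uneven transfer that could distort a lane.

3. Draw boundaries around the high, middle and low regions, and keep them the same across each membrane. If neighbouring regions merge, rerun with less protein.

4. Integrate each region and subtract the local membrane baseline. Call the corrected intensities H, M and L.

5. Calculate the total, S = H + M + L, and then the assembled fraction, (H + M)/S. Also report H/S, M/S and L/S separately, since movement between the two larger forms would leave their combined fraction unchanged.

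6. Keep these ratios within each lane. Do not divide by a separate SDS-PAGE signal, because the antibody may react differently in the two formats.

7. Subtract the vehicle fraction from the drug fraction for each independent preparation. Plot the paired values and give the mean difference with its confidence interval. An antagonist is expected to favour larger forms, but let your data show which region gains in digitonin.

8. Include the knockout lanes in your figure, and describe the values as fractions of extracted receptor signal. They establish neither subunit counts nor proportions in living cells, and the low region may include dimers.

Repeat the knockout comparison if you change the detergent, antibody or cell line.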